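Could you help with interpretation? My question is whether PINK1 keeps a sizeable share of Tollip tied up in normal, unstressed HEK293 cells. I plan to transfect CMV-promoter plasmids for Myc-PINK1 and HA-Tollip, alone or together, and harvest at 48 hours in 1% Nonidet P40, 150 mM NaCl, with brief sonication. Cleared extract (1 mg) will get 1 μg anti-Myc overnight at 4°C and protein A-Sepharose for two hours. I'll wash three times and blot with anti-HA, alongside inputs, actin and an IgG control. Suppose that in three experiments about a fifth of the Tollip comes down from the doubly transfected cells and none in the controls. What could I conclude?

Let's put the measured cells beside the ones we care about. In ours, both proteins come from strong CMV promoters. In normal, unstressed HEK293 cells, PINK1 is imported into mitochondria, cleaved by PARL and rapidly destroyed by the proteasome, leaving very little. Tollip is a comparatively abundant, stable adaptor.

Does expressing our result as a fraction cancel that difference? It doesn't, because the bound share depends on PINK1 concentration and on the ratio of the partners. To hold a fifth of Tollip in a one-to-one complex, we need at least one PINK1 for every five Tollip molecules. Transfection can readily supply that, whereas resting cells probably fall far short. Excess PINK1 can also overwhelm its disposal and accumulate where it normally would not. We could easily be raising it by orders of magnitude, enough to produce the whole result.

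Would our controls reveal this? Single transfections and IgG exclude sticking to beads or antibody, but none tests binding at natural concentrations, and repeats reproduce the same excess.

So we can conclude that the overexpressed, tagged proteins associate in these extracts, directly or indirectly. We cannot carry the fifth over to normal cells, where the share held by PINK1 is probably very small. To test that, we would immunodeplete endogenous PINK1 from untransfected cells and quantify Tollip in the pellet and supernatant, with PINK1-knockout cells as the control. Measuring both proteins against recombinant standards would also give us a ceiling on the bound share, even if complexes dissociate during washing.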